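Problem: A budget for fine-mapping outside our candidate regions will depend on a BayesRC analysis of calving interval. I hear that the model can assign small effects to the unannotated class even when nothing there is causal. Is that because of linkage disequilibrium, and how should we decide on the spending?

Answer: In cattle simulations, hundreds to thousands of mostly tiny effects can appear outside a complete annotation. The cause is unsettled. Linked SNPs may substitute for causal ones, or counts of near-zero effects may mainly reflect the prior or slow mixing.

Simulate several plausible traits on your genotypes, matching heritability and sample size, with causal variants only in candidate regions. Refit identically. If real outside counts are much higher, consider funding follow-up of that possible signal. If they are comparable, they settle nothing either way, so set the budget on other evidence.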